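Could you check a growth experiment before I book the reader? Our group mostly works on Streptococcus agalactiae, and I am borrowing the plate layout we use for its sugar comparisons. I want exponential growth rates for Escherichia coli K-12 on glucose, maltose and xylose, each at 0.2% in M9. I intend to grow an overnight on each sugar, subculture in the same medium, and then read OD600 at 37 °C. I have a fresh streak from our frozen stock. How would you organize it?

The standard preparation is to adapt cells in the test medium, and its weakness is that every added generation gives selection a chance to act. That matters in your group's S. agalactiae work, where one to three overnights in defined medium can enrich mutants of the fatty acid synthesis repressor FabT. Those cells should be precultured in Todd Hewitt, moved over late, and checked at fabT.

Your organism, however, is E. coli K-12. It has no FabT, regulates fatty acid synthesis through FadR and FabR, and is routinely precultured in M9. Go ahead with the adaptation you planned, which lets the cells induce the enzymes for each sugar.

1. Pick three colonies and grow each separately in LB for a few hours. These are your biological replicates.
2. Wash the cells in M9 salts, dilute each culture 1:100 into M9 with each sugar, and shake overnight at 37 °C.
3. Dilute into fresh, warm medium with the same sugar and grow to mid-exponential phase.
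4. Inoculate the plate at an OD600 of about 0.02. Include sterile blanks and washed cells in M9 without sugar, and spread the conditions across the plate.
5. Read every ten minutes, with shaking, until the cultures level off.
6. Subtract the blanks and fit the linear part of ln(OD) against time. The slope is the specific growth rate, and ln(2) divided by the slope is the doubling time.
7. Average technical wells within each colony, then report the mean and standard deviation of the three colonies for each sugar.

Start any repeat from the frozen stock, as you normally would. This design needs no added sequencing step.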